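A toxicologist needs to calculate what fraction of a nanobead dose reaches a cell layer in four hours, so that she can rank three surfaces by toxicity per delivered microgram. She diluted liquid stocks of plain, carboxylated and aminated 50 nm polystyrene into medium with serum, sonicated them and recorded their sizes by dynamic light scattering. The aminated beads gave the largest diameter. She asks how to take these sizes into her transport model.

A measured diameter reflects the preparation as well as the bead, because sonication in serum-containing medium can aggregate aminated polystyrene while leaving the other two dispersed.

Diffusivity is D = kT/(3πηd), with thermal energy kT, viscosity η and hydrodynamic diameter d. Doubling d halves D, so clusters change delivery and potentially the ranking.

Clusters could come from the stock, the medium or the sonicator. Separate these in turn. A polydispersity index (PDI) below about 0.08 in water largely clears the stock. Two halves of one dilution share their medium, so vortex one, sonicate the other and read both immediately beside a medium blank. Broadening confined to the sonicated half must then come from that treatment. If both are broad, examine medium and concentration.

It follows that she should dose and model using the gentlest preparation that reproducibly gives one main peak near bead size and a PDI around 0.2 or less, probably vortexing for aminated beads. Since scattering scales roughly as d⁶, rare clusters are exaggerated, so confirm single beads by electron microscopy. Remeasure at four hours, because d can drift upward even without sonication.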